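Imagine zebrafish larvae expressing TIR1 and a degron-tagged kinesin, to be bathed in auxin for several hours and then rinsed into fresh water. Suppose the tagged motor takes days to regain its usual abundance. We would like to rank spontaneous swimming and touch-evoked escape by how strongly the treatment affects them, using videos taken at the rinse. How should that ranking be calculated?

The motor takes days to return, so depletion continues well beyond the rinse. In adult C. elegans with slowly returning kinesin-1, a behaviour can be intact at auxin removal and fail later as another recovers. For fish this is only a risk, but the calculation should allow for it.

Larval behaviour changes with age, so define each deficit as d(t) = 1 − treated mean/control mean, using untreated tagged siblings of the same age. Pulsed TIR1-only larvae check for effects of auxin itself.

The greatest impairment is the maximum of d over time. That maximum is at least d(0), and equals it only if nothing worsens after rinsing. Videos at the rinse therefore give two lower bounds, and lower bounds cannot establish a ranking.

It follows that both behaviours and the protein must be measured at 0, 24 and 48 hours, with the pulse kept short. A deficit that remains while protein is low cannot be called irreversible. Rank the behaviours by their largest observed deficits, state when each occurred, and extend sampling if either is still growing.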